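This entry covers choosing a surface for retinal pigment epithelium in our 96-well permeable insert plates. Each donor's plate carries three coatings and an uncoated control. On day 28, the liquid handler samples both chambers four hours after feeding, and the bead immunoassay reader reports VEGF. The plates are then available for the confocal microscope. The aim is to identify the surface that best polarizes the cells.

1. Base the choice on bestrophin-1 (BEST1) localization. Whichever reader is used, four-hour VEGF can appear balanced or mainly apical in polarized, coated wells, which flatters the control.
2. Match serum and culture age so that only the surface differs.
3. Fix for 30 minutes in 4% paraformaldehyde and label BEST1 and nuclei, because BEST1 marks the basolateral membrane.
4. Verify that confocal side views resolve both cell surfaces, since pigment can obscure one. Otherwise, use 10 µm frozen cross-sections.
5. At about 63×, measure (basolateral summed fluorescence/signal area) ÷ (apical summed fluorescence/signal area). Dividing by area stops the larger region from winning through size. Correct polarity gives values above one.
6. Order surfaces by their mean across donors. Gaps within donor variation are unreliable, so settle those by resistance, morphology and culture success.
7. Stain spare wells for ZO-1 and actin, because the chosen surface should also give unbroken junctions, actin rings and few mesenchymal cells.
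8. File VEGF as supporting evidence only. Volume-corrected 24-hour samples are preferable, but are not proven free of coating effects.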